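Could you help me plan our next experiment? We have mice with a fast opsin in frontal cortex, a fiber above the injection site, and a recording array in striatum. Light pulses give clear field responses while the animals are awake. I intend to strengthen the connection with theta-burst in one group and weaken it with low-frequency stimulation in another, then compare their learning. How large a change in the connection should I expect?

It could be close to zero in both groups, so measure it before you train any animals. Your expectations come from slices, and they hold in only some awake preparations. With Chronos stimulation in mouse orbitofrontal cortex, expect dorsomedial striatal responses to stay near control levels after theta-burst or 5 Hz, but to fall strongly after minutes at 60 Hz. That evidence is thin and results across labs are mixed, so check your own projection as follows.

1. Set up several induction groups and a time-matched group receiving only test pulses, which will reveal drift. Within your opsin's frequency limit, try theta-burst (four pulses at 50 Hz per burst, ten bursts at about 10 Hz, ten repeats), 5 Hz for 15 minutes, and 60 Hz for five minutes.
2. Adjust power for reliable responses, roughly 8–30 mW. Deliver 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.
3. Take peak-to-peak amplitude in the 100 ms after each pulse. Keep electrodes where, during baseline, it significantly exceeds that in the preceding 100 ms.
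4. For each minute, compute 100 × amplitude / mean baseline amplitude. Subtract the controls' change from each induction group's change.
5. Average electrodes within each mouse and give a confidence interval across mice. Counting correlated electrodes separately can make a trivial difference look convincing.

If nothing changes, confirm that the light evokes spikes and that the response can move. For orbitofrontal inputs, sustained 60 Hz is a positive control for depression, and cocaine (20 mg/kg, intraperitoneal) is one for acute enhancement. Track movement too, since 60 Hz speeds mice up during delivery and slows them afterward.

Take only a protocol that separates from controls into your learning task. Even then, field potentials alone will not tell you whether synapses or cortical excitability changed.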